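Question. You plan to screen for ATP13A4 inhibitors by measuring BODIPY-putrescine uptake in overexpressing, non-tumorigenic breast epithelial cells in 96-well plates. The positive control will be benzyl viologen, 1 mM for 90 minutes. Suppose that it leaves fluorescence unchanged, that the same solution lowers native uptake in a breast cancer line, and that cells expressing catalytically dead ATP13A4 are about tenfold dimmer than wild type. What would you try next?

Model answer. A spoiled stock is the natural worry, but the solution's activity in the cancer line rules that out.

More telling is that the control earned its reputation in different cells. Inhibition of a whole process does not identify the protein inhibited. If the sensitive step matters in one cell type and is bypassed in another, perfectly good drug will work in only the first.

Here the process is thought to be endocytosis followed by pumping into the cytosol. Benzyl viologen may act before the pump, although this has not been established. Whatever the reason, it can inhibit native uptake and still miss uptake driven by overexpressed ATP13A4. The dim mutant shows that the signal does require an active transporter, so abandoning the assay as nonspecific would throw away a usable screen.

I would change the positive control to methylglyoxal bis(guanylhydrazone), or MGBG, a competing substrate known to reduce uptake in these overexpressers. I would pretreat at 10 µM for 30 minutes, add 1 µM probe for two hours, then wash and read by flow cytometry. Parental and mutant cells, treated alike, should barely respond. The fraction blocked is 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle). If that gives too narrow a screening window, I would titrate MGBG upward only as far as viability allows.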